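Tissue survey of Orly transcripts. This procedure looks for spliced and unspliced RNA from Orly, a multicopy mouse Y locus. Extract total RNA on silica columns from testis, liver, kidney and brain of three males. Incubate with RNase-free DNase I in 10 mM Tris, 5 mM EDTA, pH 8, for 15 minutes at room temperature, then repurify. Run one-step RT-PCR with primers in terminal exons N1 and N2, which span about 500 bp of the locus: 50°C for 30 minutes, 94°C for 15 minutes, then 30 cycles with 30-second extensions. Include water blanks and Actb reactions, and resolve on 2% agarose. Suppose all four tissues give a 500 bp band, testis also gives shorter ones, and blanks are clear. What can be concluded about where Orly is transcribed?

The shorter bands indicate that Orly is transcribed and spliced in testis, provided sequencing confirms their identity. The 500 bp band does not establish transcription in liver, kidney or brain, or the presence of unspliced RNA in any tissue.

An unspliced transcript and genomic DNA give the same product with these primers, so the interpretation depends on whether the DNA was removed. Here it would not have been. DNase I needs magnesium and calcium ions, and this buffer supplies neither, while its 5 mM EDTA chelates any traces. Silica columns routinely carry over some genomic DNA, and repurification will not reliably remove it. Because every male cell contains many copies of Orly, even slight carryover can give a visible band in 30 cycles. A 500 bp product in all four tissues is therefore expected even if three of them never transcribe the locus.

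The controls do not resolve this. Clear water blanks show that the reagents are clean, but say nothing about DNA in the samples. Actb shows that the samples can be amplified, and is not a dependable test for DNA from a multicopy locus. The shorter products are more informative because all four tissues share the same genomic template, so bands confined to testis are best explained by splicing.

Repeat the digestion in a buffer containing roughly 2.5 mM MgCl₂ and 0.5 mM CaCl₂, adding EDTA only afterwards to stop it. Run every sample with and without reverse transcriptase. If the enzymes are premixed, add the control RNA once the reaction has reached 94°C, which inactivates the reverse transcriptase. Include male genomic DNA as a positive control, and sequence the shorter products to check their exon junctions. A 500 bp band can be counted as unspliced RNA only if it appears with reverse transcription and is absent without it.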